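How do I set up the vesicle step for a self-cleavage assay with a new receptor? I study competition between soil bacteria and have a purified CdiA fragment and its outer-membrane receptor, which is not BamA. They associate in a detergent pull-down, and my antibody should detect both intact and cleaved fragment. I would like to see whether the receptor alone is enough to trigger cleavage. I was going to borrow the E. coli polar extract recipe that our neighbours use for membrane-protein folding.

Try DMPC (14:0 phosphatidylcholine) first, as part of a small lipid screen. With an EC93 CdiA fragment and E. coli BamA, cleavage is efficient in DMPC but can be undetectable in polar extract, even though extract supports barrel folding. The cause is unknown, and your pair may have different preferences. A false negative is a risk for you, and a day or two of screening is worth spending on it.

1. Choose DMPC, a shorter phosphatidylcholine such as the saturated C12 lipid, and your neighbours' extract.
2. Use the BamA recipe as a starting point. Mix 40 µl of sonicated lipid at 20 mg/ml with 200 µl of 10 µM folded receptor in Tris-buffered saline, pH 8.0, containing 0.03% dodecyl maltoside.
3. Make a receptor-free preparation of every lipid. DMPC gives about 10% background with the EC93 fragment, and you need to measure your own.
4. Dilute each preparation with 8 ml of the saline and leave it on ice for 30 minutes. Ultracentrifuge for two hours, take up the pellet in 200 µl, and sonicate until translucent.
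5. Add fragment to 1 µM with about 2.5 µM receptor, or with the same amount of empty vesicles. Hold the reactions at 25 °C, avoiding drift because DMPC melts near 24 °C.
6. Blot samples taken at zero and four hours. For each lipid, compare the increase in the fraction cleaved with and without receptor. Add binding-defective and cleavage-site mutants if you have them.

Wherever cleavage fails, check the receptor's recovery, folding and orientation. If every lipid fails, recheck both proteins and their binding before trusting the negative. If empty vesicles cleave nearly as much as loaded ones, change the lipid or temperature.

Carry on with whichever lipid gives clear receptor-dependent cleavage, even if it turns out not to be DMPC.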